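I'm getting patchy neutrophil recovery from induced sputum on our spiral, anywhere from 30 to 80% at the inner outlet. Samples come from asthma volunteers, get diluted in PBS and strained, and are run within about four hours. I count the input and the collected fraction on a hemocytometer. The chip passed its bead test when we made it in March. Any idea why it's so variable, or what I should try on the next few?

My best bet is leftover mucus. PBS and straining don't dissolve it, so it traps neutrophils and makes the fluid elastic enough to shift their focusing, by a different amount in every sample.

On the next few, pick out and weigh the plugs, add 4 mL of fresh 0.1% DTT per gram, and rock for 15 minutes at room temperature. Add an equal volume of PBS, strain at 40 µm, and spin at 400 g for 10 minutes. Resuspend at a fixed concentration, around half a million cells per mL, in calcium-free PBS with 0.5% BSA and 2 mM EDTA. Run part of each sample your usual way too. Higher, steadier recovery after treatment points to the prep. DTT can affect surface markers and function, so if those matter, try two large-volume PBS washes instead.

Counting is the next suspect. Neutrophil proportions vary widely in asthma, and an unstained hemocytometer count won't reliably distinguish them from eosinophils. Count at least 200 cells, multiply concentration by measured volume, and correct with a stained cytospin differential for both input and output. Concentrate dilute fractions first.

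Sample age could also contribute, since dying neutrophils release DNA and clump. Keep samples on ice, aim to run within two hours, and record viability. If strings persist after DTT, try DNase I at 50 to 100 µg/mL for 10 minutes, with magnesium and calcium present, before any EDTA.

The quickest way to locate the loss is to count every outlet. Neutrophils in the wrong outlet mean poor focusing, while a shortfall overall means clumping, sticking, settling in the syringe or miscounting. Mix just before loading and chase with buffer.

Before using another sample, though, repeat the bead test, because the March result can't exclude deposits or damage since. If the band has moved or broadened, check the flow rate and outlet split, then switch to a fresh chip if flushing doesn't restore it.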